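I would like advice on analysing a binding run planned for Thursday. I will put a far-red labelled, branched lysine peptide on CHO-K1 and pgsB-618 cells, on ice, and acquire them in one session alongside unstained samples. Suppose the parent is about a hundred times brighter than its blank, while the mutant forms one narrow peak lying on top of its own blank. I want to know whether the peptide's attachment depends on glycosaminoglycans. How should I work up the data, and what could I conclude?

A flow cytometer records cells one at a time, so a mixture of strong binders and nonbinders appears as two populations. In your run, that lets the peptide itself vouch for the control.

The usual worry with a glycosaminoglycan-deficient stock is that it may contain heparan sulfate-producing cells, which can take over in a few weeks. They raise the mutant's signal and can make a real dependence seem absent. A mutant that showed appreciable binding would therefore need an anti-heparan sulfate stain at that passage before you interpreted it.

You describe a bright parent and a single mutant peak at background in the same session. Any cells binding like the parent would form a second peak far to the right. With no such peak, the standard comparison is sound, and you can work it up as follows.

1. Gate intact, live, single cells by the same criteria in both lines, keeping the detector settings fixed throughout.
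2. Overlay each peptide-treated histogram on its matching unstained sample. Keep these overlays for the figure, since they show readers that the whole mutant population is dark.
3. Take the median fluorescence of each sample, and subtract the unstained median of the same line.
4. Subtract the corrected mutant value from the corrected parent value. This estimates glycosaminoglycan-dependent binding, which here will be nearly all of the parent's signal.
5. Do the same for each of your normal replicates, and report the difference with its spread.

When you write it up, refer to glycosaminoglycans as a group. The mutation blocks chondroitin and dermatan sulfate synthesis as well as heparan sulfate synthesis, so the comparison does not single out one of them.

Go ahead on Thursday with the cells you have. Given those histograms, conclude that detectable binding under your conditions depends on glycosaminoglycans.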